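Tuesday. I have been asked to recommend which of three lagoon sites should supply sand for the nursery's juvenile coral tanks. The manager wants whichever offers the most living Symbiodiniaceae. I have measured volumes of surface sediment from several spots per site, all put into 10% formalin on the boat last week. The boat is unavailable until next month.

If I rank by total symbionts, I could recommend a site full of well-preserved dead cells. I need their condition at collection, and these jars may still hold it. Symbiodiniaceae fixed alive in 10% formalin are reported to keep out trypan blue briefly, whereas those already dead admit it.

That has little validation behind it, so I'll first fix healthy and heat-killed symbionts, hold them equally long, and run them separately and in known mixtures. Only if they fail to separate will I settle for intactness.

I'll homogenize each sample for five seconds under the hood, sieve at 120 and then 20 µm, and give 300 µL of filtrate five minutes with 200 µL of 0.4% dye. Across eight hemocytometer counts, I'll tally golden-brown symbionts as living and blue ones as dead. Brown cells per milliliter, multiplied by the total dilution, gives each spot's value. I'll rank the site means with empty samples included as zeros.

My recommendation should mention that showing growth would take fresh sand.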